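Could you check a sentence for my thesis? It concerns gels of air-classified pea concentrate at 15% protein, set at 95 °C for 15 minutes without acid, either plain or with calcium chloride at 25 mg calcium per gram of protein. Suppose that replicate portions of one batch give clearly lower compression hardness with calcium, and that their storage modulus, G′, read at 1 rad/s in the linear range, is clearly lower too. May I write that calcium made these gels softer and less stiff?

Hardness readings come from squashing a gel a long way, while G′ comes from barely deforming it. In unacidified, heat-set pea concentrate, calcium can lower the first with no clear change in the second, so a claim about stiffness goes wrong when it rests on compression alone.

Yours rests on the modulus itself, measured in the linear range on replicates of the same batch, and that modulus fell. Give both results with their spread and test conditions, and keep your sentence: these gels are softer and less stiff with calcium.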